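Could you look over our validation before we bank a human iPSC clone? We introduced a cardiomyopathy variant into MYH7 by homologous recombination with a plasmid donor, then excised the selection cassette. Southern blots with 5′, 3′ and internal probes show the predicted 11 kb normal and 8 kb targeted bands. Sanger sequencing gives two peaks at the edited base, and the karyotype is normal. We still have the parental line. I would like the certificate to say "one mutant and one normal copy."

Two bands and two peaks arise whenever a cell contains both versions of the sequence. Clean replacement does that, but so does a tandem duplication that leaves a normal copy beside the edited one. If it extends beyond your restriction sites, every fragment has the predicted size, and the extra normal band hides under the one from the untargeted chromosome. A karyotype would miss tens of kilobases. How often this happens is uncertain, so test your clone.

1. Count copies first, because this decides the wording. Run digital PCR on clone and parental DNA, using a target close to the edit that amplifies both versions equally and a reference on another chromosome. Copy number is 2 × (target/reference in the clone) ÷ (target/reference in the parent).

2. Measure the allele ratio with allele-specific probes, since Sanger peak heights are too rough. Two copies at 1:1 normal to mutant support your certificate, and you can stop there. Three copies at 2:1 indicate a retained normal copy.

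3. If the result is abnormal, choose another clone or sequence this one's genome. A duplication on one chromosome predicts about 1.5 times the usual depth, with a third of reads mutant. Depth boundaries and junction reads give its extent and orientation. Look for other genes inside it, including intronic ones.

4. To learn which copy is edited, choose a rare restriction site unique to the engineered copy, predict the fragments for each arrangement, and run a pulsed-field Southern blot.

5. To learn what that chromosome produces, delete the gene from the untargeted chromosome in a subclone and differentiate it into cardiomyocytes. Sequence the cDNA and quantify both proteins by targeted mass spectrometry with labelled peptides, because total expression can look normal.

Until the count supports replacement, write "mutation present, fragments consistent with correct targeting."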